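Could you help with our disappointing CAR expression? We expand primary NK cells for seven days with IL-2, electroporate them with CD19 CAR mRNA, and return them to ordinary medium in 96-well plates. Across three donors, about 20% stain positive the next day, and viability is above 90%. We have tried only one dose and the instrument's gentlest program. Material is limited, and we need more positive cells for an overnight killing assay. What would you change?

Most people would first increase the dose and adjust the pulse, and that is the right plan here.

Thin medium becomes a concern when NK cells must take up viral particles through surface receptors, as with BaEV lentivirus. In that setting, thickening to about 3 centipoise with methylcellulose helps, possibly by prolonging receptor contact. Your mRNA enters through electrically permeabilised membranes, so there is no such contact to prolong. Keep your usual medium.

1. Check that the mRNA is intact, and wash the cells well before resuspending them in electroporation buffer.
2. Compare your present program with two or three stronger ones recommended for NK cells. Use GFP mRNA to conserve your CAR material.
3. With the best program, test one, two and four times your current CAR mRNA dose, alongside a mock-pulsed control.
4. Transfer the cells promptly into warm medium, and stain at about 6 and 24 hours, since expression is transient.

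Choose the condition giving the most living CAR-positive cells, and then confirm killing in all three donors.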